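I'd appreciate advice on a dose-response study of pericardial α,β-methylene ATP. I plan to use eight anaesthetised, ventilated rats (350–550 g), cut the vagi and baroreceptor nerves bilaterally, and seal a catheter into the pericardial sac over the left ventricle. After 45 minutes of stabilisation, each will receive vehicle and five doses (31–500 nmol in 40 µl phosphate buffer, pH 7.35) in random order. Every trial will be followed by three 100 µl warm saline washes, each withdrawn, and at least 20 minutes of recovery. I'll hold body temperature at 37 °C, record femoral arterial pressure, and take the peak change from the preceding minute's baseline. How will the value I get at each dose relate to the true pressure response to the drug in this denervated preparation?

The value at each dose should be a good estimate of the true peak pressure response in this preparation, and the means from eight rats should give a fair dose-response curve, read against vehicle.

The main thing that could spoil that is desensitisation, since α,β-methylene ATP rapidly desensitises P2X1 and P2X3 receptors and each rat receives five doses. For later responses to be seriously reduced, the drug would have to linger or the receptors would have to remain unresponsive until the next trial. Your three washes are each 2.5 times the dose volume. Even if 40 µl stayed behind at every withdrawal, they would leave only roughly 2% of the drug, assuming good mixing, and that residue would continue to be absorbed. Receptor recovery at body temperature takes place over minutes, so at least 20 minutes is a reasonable interval. Random order also spreads any small carry-over across the doses, so it should not appreciably distort the curve.

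Taking a peak includes a little spontaneous fluctuation, and pressure is less tightly controlled without baroreceptors. Under steady anaesthesia, however, this should amount to roughly a few mmHg over a brief response, which matters only near threshold. The vehicle trial, scored in the same way, shows that floor along with any effect of the volume or buffer. Using the preceding minute as baseline takes care of slow drift.

The denervation removes vagal reflexes and baroreflex buffering while leaving cardiac spinal afferents and sympathetic outflow intact. You should therefore expect a rise in pressure that grows with dose and may level off at the top of the range. It may well be larger than in an intact rat, but that unbuffered response is the one you have set out to measure.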